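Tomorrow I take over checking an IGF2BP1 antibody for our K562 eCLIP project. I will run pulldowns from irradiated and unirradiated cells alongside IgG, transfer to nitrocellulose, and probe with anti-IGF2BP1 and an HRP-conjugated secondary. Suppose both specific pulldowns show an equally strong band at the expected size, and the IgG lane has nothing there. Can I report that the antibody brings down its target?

Yes, and what settles it is the thing I am detecting. Signal without UV needs thought when the image shows labelled RNA, as on a pCp-biotin blot. There, some nitrocellulose gives uncrosslinked K562 samples about a tenth of the crosslinked signal, and I would measure the two lanes against each other on my own membrane.

This blot is probed with an antibody, so it reports protein. IGF2BP1 is present whether or not the cells were irradiated, and the beads need no RNA crosslink to capture it. Nitrocellulose is meant to bind that protein. Two similar bands are therefore just what a working immunoprecipitation should produce, and their ratio says nothing about RNA background.

I'll read it like any IP western. The band should sit at the right molecular weight, be distinct from the antibody's heavy and light chains, and be absent with IgG. The result I'm supposing meets those conditions, so I have no reason to try another membrane. I'll record a successful pulldown and move the antibody on to the next stage.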